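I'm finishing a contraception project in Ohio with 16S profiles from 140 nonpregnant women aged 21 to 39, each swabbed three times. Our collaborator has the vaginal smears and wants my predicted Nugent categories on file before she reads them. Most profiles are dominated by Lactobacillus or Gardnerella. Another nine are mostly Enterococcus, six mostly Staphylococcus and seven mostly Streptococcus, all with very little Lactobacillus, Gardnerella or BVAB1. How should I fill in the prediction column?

Enter 0–3 for the Enterococcus and Staphylococcus samples. Counting four points for absent lactobacilli and nothing for cocci would steer you toward 4–6, but low scores are the likeliest outcome for both communities. The explanation remains untested, though a small share of reads may still leave enough visible rods to lower the score.

To formalize the groups, align your taxon names with VALENCIA and compare each sample's proportions p with each centroid's proportions q using θ = Σpq / (Σp² + Σq² − Σpq). Choose the largest θ, checking poor fits and close calls by eye.

Predict low for Lactobacillus types, IV-C2 (Enterococcus) and IV-C4 (Staphylococcus), and high for Gardnerella-rich types. Keep IV-C1 (Streptococcus) apart and mark it uncertain, since scores across IV-C are mixed.

Agree on category boundaries with your collaborator and keep her blinded. Afterward, tally scores by subtype, both per swab and per woman, as nine swabs could represent just three people. Revisit surprising slides with separate rod and coccus counts. These expectations rest on few women, so allow for some higher scores, and don't treat a low one as proof of vaginal health.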